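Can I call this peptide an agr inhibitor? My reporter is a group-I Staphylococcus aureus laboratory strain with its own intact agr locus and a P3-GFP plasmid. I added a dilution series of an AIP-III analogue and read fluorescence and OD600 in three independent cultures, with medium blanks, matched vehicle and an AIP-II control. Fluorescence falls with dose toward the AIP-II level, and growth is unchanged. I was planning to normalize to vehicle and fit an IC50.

Fit the dose–response curve as you planned, using blank-corrected fluorescence per OD600 expressed as a percentage of vehicle. A dose-dependent fall with normal growth and a working inhibitor control supports your reading.

The direction of a response needs extra suspicion when AgrC and AgrA have been moved into Bacillus subtilis. There, some native inhibitors activate when added alone, with AIP-III reaching roughly 70% of the AIP-I response on AgrC-I. Basal AgrA activity can also leave only about a twofold window. Results from those cells need competition assays and confirmation in the original species.

Your measurement already comes from S. aureus with its own agr locus. The receptor is in its native host, and the cells supply the AIP-I that your analogue competes against. You have no transfer between hosts to validate.

Fit a four-parameter logistic curve to each culture, check that your doses cover both plateaus, and report the IC50 with its uncertainty. State the strain and reading time, and call the peptide an inhibitor of group-I agr under those conditions.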